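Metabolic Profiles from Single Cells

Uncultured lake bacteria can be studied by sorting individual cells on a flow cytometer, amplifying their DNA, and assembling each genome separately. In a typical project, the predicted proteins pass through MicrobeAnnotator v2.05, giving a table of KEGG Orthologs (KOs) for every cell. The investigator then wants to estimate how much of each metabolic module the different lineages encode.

Although these genomes are incomplete, their tables can overstate metabolism. Where a KOfam profile has no bit score threshold, this software accepts even chance matches. Before scoring modules, identify such KOs in your release's metadata and discard them, or retain only hits reaching the lowest score among the profile's source sequences.

Existing thresholds, meanwhile, can exclude real homologs. For each unannotated protein, gather raw hits reaching half the threshold with e-values no greater than 1e-5. Accept an assignment only if every qualifying hit names the same KO, and confirm important ones by alignment.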